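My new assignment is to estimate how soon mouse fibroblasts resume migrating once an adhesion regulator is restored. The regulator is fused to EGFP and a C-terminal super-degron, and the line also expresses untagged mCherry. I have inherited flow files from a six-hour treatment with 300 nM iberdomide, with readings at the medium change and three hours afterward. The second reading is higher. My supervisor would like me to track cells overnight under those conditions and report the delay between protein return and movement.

I can only measure that delay if the protein returns and stays. These files cannot tell me that. After 100 nM or more, tagged EGFP climbs at 3 h but loses ground by 6 h. If my fusion does likewise, I could interpret renewed depletion as slow recovery of migration. Lingering drug is a possible explanation, but it is unconfirmed, and a repeat wash at 2 h apparently makes no difference.

The useful change is a smaller dose. With normal mouse cereblon, 10 nM removes roughly 85–90% of tagged EGFP in six hours, and a hundred times more is hardly quicker. Here is my order of work.

1. I will treat for 6 h at 10 nM, with parallel wells at 1, 3 and 30 nM. I must verify that this particular fusion degrades, since some targets respond poorly without humanized cereblon.
2. I will rinse cells at every dose and supply drug-free medium. Vehicle wells get identical rinses, and another set remains in drug.
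3. I will sample before treatment and at 0, 3, 6 and 24 h after washout. Because timing is my question, I will add 0.5, 1 and 2 h.
4. From geometric means in mCherry-positive cells, I will compute (EGFP − background)/mCherry and divide by the matching vehicle result.
5. I will take the lowest dose giving adequate depletion whose 6 h and 24 h values remain around or above its 3 h value. Relapse means lowering the dose first. I cannot assume 30 nM is safe, because the boundary is unmapped.
6. Only then will I track migration, comparing its onset with the protein curve measured at that same dose.

For tagged EGFP, 10 nM allows about 70% of baseline by 3 h and a similar level a day later. My regulator may differ, and incomplete restoration could itself limit movement, so I will report abundance alongside the delay. I won't substitute a curve predicted from EGFP's usual day-long half-life, which would underestimate early recovery severalfold.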